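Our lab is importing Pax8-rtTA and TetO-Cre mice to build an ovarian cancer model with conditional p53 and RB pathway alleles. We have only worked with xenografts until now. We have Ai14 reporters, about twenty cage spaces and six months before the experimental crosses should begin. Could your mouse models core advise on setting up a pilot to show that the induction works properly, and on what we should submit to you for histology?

We'd suggest a reporter pilot that tests both induction in the oviduct and recombination elsewhere, particularly in thymic epithelium, where this combination can leak without doxycycline even when the oviduct is clean. Breed Pax8-rtTA;TetO-Cre;Ai14 mice, allowing three to four months for two generations and about eight breeding cages.

At six to eight weeks, give four females 2 mg/mL doxycycline in 2 to 5 percent sucrose for two weeks, using dark bottles changed every two to three days. Keep four untreated in separate cages, and treat two Cre-negative littermates. Collect a week after dosing ends.

From every group, submit ovaries with oviducts attached, uterus, kidney, liver, thyroid on the trachea, thymus, spleen and lung. Fix in 10 percent neutral buffered formalin for 24 hours, then transfer to 70 percent ethanol. Request H&E plus RFP and PAX8 staining, since paraffin processing largely destroys native fluorescence, with several levels through the distal oviduct. For thymus, especially untreated, add a keratin co-stain and score the fraction of epithelial cells labeled, since thymocytes swamp total counts.

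Success means labeling in most PAX8-positive oviduct cells, very little there without doxycycline, and none on the ovarian surface. Expect labeled kidney tubules and endometrium too.

Ai14 recombines more readily than most alleles, so confirm your experimental alleles by PCR later. Also age a few induced and uninduced mice of the first tumor genotype before scaling up, watching breathing and comparing thymus weight and histology with Cre-negative littermates. Disabling the whole RB family can cause fatal thymic overgrowth within about two months, though Rb1 deletion alone may be milder. If that happens, less doxycycline won't help. Ovgp1-iCreERT2 is a more restricted driver, or you could transplant oviduct organoids recombined in culture.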